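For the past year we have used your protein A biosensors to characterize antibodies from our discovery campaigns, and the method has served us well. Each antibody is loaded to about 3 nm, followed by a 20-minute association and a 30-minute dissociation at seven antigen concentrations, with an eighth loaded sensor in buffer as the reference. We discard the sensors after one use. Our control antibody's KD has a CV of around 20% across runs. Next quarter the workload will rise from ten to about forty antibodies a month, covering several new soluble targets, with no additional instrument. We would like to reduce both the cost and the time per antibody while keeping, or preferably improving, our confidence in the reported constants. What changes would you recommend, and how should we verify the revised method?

We recommend loading less antibody, regenerating the sensors and reserving full kinetics for your leads. Start by reducing loading to 0.5 to 1 nm, or the lowest level giving about 0.1 to 0.3 nm of antigen signal. Loading to 3 nm encourages mass transport limitation and rebinding, which can bias constants even when they are reproducible.

Regenerate with three cycles of 5 seconds in 10 mM glycine at pH 1.5 to 2.0 and 5 seconds in assay buffer, and precondition new sensors the same way. Ten uses is a reasonable initial target. If regeneration proves inconsistent, try anti-Fc sensors, which are also better for weak protein A binders such as mouse IgG1.

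Screen each antibody at one antigen concentration, around 100 nM, to rank off-rates. For leads, use four or five threefold dilutions around the expected KD, a 5-minute association and a 10-minute dissociation, keeping the loaded buffer reference. Global kinetic fitting needs clear curvature at the higher concentrations but does not require equilibrium. Retain the 30-minute dissociation when the signal falls by less than 5% in 10 minutes, and report a limit if it still falls short. If every antibody needs constants, three concentrations plus a reference lets you run two per eight-sensor cycle. For each new target, check antigen binding to a sensor carrying an irrelevant antibody, and avoid Fc-tagged antigens, which bind protein A directly.

To verify the method, run your control and about five antibodies spanning your affinity range by both protocols on three days. Set acceptance criteria beforehand, such as on-rates and off-rates within twofold, a KD CV of 20% or better, and no systematic residuals. A consistent shift with better fits may mean the old loading was biasing results, which a loading titration will show.

Some antibodies leave protein A faster once they bind antigen, a loss the buffer reference misses. Shorter associations reduce this bias, but your control cannot rule it out for other antibodies. Check final leads together in an end-of-day run, with up to two hours in the top antigen concentration alongside buffer and an unrelated protein. If a raw trace falls faster than its reference only with antigen, remeasure that antibody coupled covalently to amine-reactive sensors.

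Finally, run the control through ten regenerations, requiring loading within about 10% of the first cycle, stable constants and no carryover. Then include it at the start and end of each routine batch.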